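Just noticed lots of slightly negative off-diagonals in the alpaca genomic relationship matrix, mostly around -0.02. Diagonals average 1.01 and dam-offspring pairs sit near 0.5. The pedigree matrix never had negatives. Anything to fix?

There's nothing to fix. A genomic relationship matrix is usually centered on the allele frequencies of your own animals, so a value of -0.02 just means that two alpacas are slightly less alike than the average pair. With that centering, each row sums to about zero, and negatives have to appear to balance the diagonal and close relatives. A pedigree matrix counts up from founders assumed to be unrelated, so it cannot go below zero.

Diagonals averaging 1.01 and dam-offspring pairs near 0.5 are just what you want. Use the matrix as it is, since setting the negatives to zero would distort it. If you later combine it with the pedigree in a single-step evaluation, the usual scaling and blending (commonly 95% genomic and 5% pedigree) will align the two and make it invertible.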